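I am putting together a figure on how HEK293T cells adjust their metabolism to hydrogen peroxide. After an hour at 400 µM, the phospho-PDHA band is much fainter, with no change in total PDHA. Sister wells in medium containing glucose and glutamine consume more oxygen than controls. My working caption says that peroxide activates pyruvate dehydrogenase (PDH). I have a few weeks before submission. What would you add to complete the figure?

Hold the caption, because PDH activity most likely fell. Peroxide reversibly oxidizes Cys488, Cys586 and Cys618 of the E2 subunit, DLAT, and this inhibition can outweigh PDHA dephosphorylation. Your extra oxygen consumption may come from glutamine. The mechanism rests mainly on HEK293T work and results elsewhere are mixed, so test it in your cultures. The first step matters most.

1. Assay PDH activity directly in mitochondria isolated with phosphatase inhibitors, and normalize to protein. Check every buffer for reductants such as DTT, which could erase the inhibition. Fix cell density and timing, since cells can clear nearly all the peroxide in half an hour.

2. Lyse parallel samples with N-ethylmaleimide to block free thiols, reduce with DTT, and label with PEG-maleimide, removing excess reagent between steps. Blot for DLAT beside a control lacking DTT. Expect up to three DTT-dependent shifted bands, and divide their intensities by the unshifted band in that lane. A band near 210 kDa on a nonreducing gel supports intermolecular disulfides.

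3. Repeat with dichloroacetate. A persisting deficit argues against phosphorylation as the cause. Rescue by Trolox supports oxidation, although Trolox can also lower phosphorylation.

4. For the strongest causal test, replace DLAT with the triple cysteine-to-serine mutant, which should resist peroxide. Single mutants protect only partly. Compare each line with its own untreated control, because the triple mutant starts with higher activity.

5. Feed carbon-13 glucose for five to ten minutes, and divide labeled citrate by labeled pyruvate to check flux.

6. Repeat respiration with and without a glutaminase inhibitor. Expect peroxide to lower oxygen consumption once glutaminase is blocked.

Until then, use this caption: "Peroxide reduced inhibitory PDHA phosphorylation; PDH activity was not measured and may nevertheless have decreased through DLAT oxidation."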